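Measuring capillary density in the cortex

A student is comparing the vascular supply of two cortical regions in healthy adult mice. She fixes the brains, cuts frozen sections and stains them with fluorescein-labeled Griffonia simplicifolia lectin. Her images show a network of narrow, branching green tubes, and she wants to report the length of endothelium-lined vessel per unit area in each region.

Trace the lectin-positive tubes as endothelium and divide their total length by the area examined, omitting any stained microglia. This is an established use of the lectin in mouse brain.

The reading changes in rat brain arterioles dissociated with Liberase TM and trypsin, where the lectin can label smooth muscle and leave CD31-positive endothelium unstained. Laboratories differ on that finding, so check such digests with a CD31 co-stain. The student's material is sectioned mouse tissue that was never digested, and she can compare her two regions as planned.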